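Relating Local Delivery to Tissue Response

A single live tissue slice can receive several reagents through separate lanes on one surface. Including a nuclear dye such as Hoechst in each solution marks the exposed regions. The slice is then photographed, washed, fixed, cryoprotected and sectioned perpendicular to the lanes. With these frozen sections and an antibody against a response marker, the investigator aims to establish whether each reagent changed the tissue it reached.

The delivery map must be recorded while the sections are dry. Staining first and imaging everything together is unreliable, because dye that remained in place during processing can spread to all nuclei on rehydration. Lanes then broaden or vanish. Residual dye entering permeable cells is the likely explanation, although neither the mechanism nor the speed is established. Imaging a spare section before and after wetting shows how a given tissue behaves.

Bring slides to room temperature in a sealed container with desiccant and air-dry them in darkness. Without buffer, mountant or coverslip, capture the dye and the entire tissue outline. Confirm that the lanes and delivery surface are visible. Only then immunostain, adding a nuclear counterstain if desired. For a slide already wetted, an adjacent dry section supplies the map.

Register the two images using structural landmarks independent of the response. Around lane centers defined on the dry image, draw strips of equal width and depth, much wider than the registration error. Divide stained area by tissue area, and compare treated with vehicle lanes.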